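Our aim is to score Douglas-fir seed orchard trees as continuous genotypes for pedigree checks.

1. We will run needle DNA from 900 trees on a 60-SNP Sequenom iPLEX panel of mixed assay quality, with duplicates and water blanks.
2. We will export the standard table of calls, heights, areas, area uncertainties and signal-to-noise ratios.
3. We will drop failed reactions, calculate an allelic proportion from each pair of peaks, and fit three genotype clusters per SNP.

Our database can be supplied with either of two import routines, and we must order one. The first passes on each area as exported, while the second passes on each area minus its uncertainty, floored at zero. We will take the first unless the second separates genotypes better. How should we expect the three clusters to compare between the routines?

The subtraction will matter most where an area is about as small as its uncertainty, which is usually the absent allele of a homozygote. Baseline noise can give that position a small positive area, pulling the proportion towards the middle. The pull is greater in weak reactions, so with exported areas I expect homozygote clusters to trail inwards.

Suppose, for illustration, that each uncertainty is one unit. A strong homozygote with areas of 20 and 1 scores 0.95, while a weak one with 5 and 1 scores 0.83. After subtraction, both score 1. A strong heterozygote with 12 and 8 moves only from 0.60 to 0.61, and a weak one with 3.6 and 2.4 moves to 0.65. The gap between the weak homozygote and weak heterozygote has grown from 0.23 to 0.35.

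I have to ask whether that is merely cosmetic. Among reactions of equal strength it largely is, because the scale stretches along with the noise. But 900 needle extracts are likely to vary in yield and inhibitors, and clusters fitted to proportions alone cannot tell that a homozygote has drifted inwards because its signal was low. Subtraction should remove much of that drift. The uncertainty is not itself a background estimate, so this works only insofar as the two are similar in size, and it will not remove a substantial adduct peak or amplification of a second locus.

The main risk is erasing the smaller peak of a true heterozygote. That requires a real peak scarcely above noise, and dropping failed reactions should remove most such cases, although badly skewed assays will remain vulnerable. The duplicates should expose those. Dropping failures should also dispose of reactions in which both areas become zero.

I therefore expect the second routine to give tighter homozygote clusters nearer 0 and 1, with a heterozygote cluster in much the same place and slightly wider. Clean assays should change little, and weaker ones should gain most. I am fairly sure of that pattern, though less sure that many calls will change. I would order the second routine, and set a minimum cluster variance so that homozygotes piled at exactly 0 or 1 do not collapse the fit.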